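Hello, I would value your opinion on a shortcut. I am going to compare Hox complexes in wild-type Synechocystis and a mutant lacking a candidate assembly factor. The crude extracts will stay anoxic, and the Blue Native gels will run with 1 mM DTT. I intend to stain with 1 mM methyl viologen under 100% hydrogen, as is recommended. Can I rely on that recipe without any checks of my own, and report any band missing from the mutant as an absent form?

You can rely on that combination to show the major forms in your kind of extract, so copy it unchanged. It displays the prominent 210 kDa band that benzyl viologen misses in chamber gas. Seal the vessel and flush it at a safely vented station.

An absence claim takes a little more, because the recipe does not recover everything. Thirty minutes of shaking an extract in air leaves that band missing even under pure hydrogen. Prepare both strains together, load them equally, and confirm that your wild type shows it.

Then use spare lanes for two further pieces in 1 mM benzyl viologen. Put one under 100% H2, where this dye also brings out several faint bands. Keep the other in chamber gas, with the same extracts, loads and staining time. That pair tells you whether the atmosphere matters in your samples, which methyl viologen alone cannot do.

Report an active form as missing when the wild type shows it and the mutant lacks it with both dyes under pure hydrogen.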